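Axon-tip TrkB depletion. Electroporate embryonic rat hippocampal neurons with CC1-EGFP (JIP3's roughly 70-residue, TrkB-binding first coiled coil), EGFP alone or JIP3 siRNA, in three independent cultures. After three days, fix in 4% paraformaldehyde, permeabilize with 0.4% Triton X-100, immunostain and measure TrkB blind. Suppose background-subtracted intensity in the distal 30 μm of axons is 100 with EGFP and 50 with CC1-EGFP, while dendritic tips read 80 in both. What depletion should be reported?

Your EGFP neurons are the right reference for the axon tips, since they share the electroporation, fixation and staining, and background has already been subtracted.

One concern is that CC1 might disturb JIP3-dependent transport more broadly and deplete other cargoes too. That would matter if you attributed a later growth or signalling phenotype solely to TrkB, but you are measuring TrkB directly, so losing other cargoes would not change this figure. The unchanged dendritic tips also argue against a cell-wide fall in TrkB.

Another possibility is that the bound fragment hides the antibody's epitope. It would have to conceal half of the axonal signal while leaving the dendritic signal untouched, which is unlikely for a small, diffusible fragment that reaches both compartments. An antibody against the extracellular domain would avoid the issue, and a similar fall with JIP3 siRNA would give independent support.

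Report a 50% reduction in TrkB immunofluorescence in the distal 30 μm of axons relative to EGFP controls, with no change at dendritic tips. The dendritic value of 80 is a separate comparison and should not be subtracted. The result is consistent with CC1 interfering with JIP3-mediated delivery of TrkB to axon tips, without claiming that TrkB is the only cargo affected.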